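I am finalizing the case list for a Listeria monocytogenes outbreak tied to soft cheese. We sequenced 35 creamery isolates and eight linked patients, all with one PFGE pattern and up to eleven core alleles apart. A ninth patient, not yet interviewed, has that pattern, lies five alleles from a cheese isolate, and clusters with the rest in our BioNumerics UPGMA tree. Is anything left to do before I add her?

Such matches can arise because one lineage colonizes unconnected creameries, leaving outsiders closer to some outbreak isolates than true members are. Five alleles therefore cannot settle this, and UPGMA's equal-rate assumption can pull an outsider in.

Add unrelated PFGE matches and an outgroup, then build a rooted neighbor-joining tree from summary calls, which combine assembly-based and assembly-free results. Avoid assembly-free calls alone. Include her provisionally only if she falls within the clade of creamery isolates and linked patients, with the unrelated isolates outside. Neighbor joining is not guaranteed, so confirm with whole-genome MLST and her interview.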